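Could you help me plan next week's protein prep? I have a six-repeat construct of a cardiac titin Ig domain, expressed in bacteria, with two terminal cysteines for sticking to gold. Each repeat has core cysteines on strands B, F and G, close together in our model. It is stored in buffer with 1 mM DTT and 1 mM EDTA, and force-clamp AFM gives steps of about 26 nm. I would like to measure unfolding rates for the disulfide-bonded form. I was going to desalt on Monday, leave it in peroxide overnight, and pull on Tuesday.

Add copper to Monday's incubation. Core cysteines can stay mostly reduced through days in peroxide alone, probably because the folded domain shields them, so your present schedule would likely give you more 26 nm steps.

1. Exchange the protein thoroughly into buffer with neither DTT nor EDTA. Leftover EDTA will bind the catalyst. Save some untreated protein as a control.
2. Bring the rest to 1 mM CuCl₂ and 0.3% hydrogen peroxide. Incubate half overnight at 4 °C and half at room temperature. Domains differ, so adopt the warmer condition if the cold one falls short.
3. On Tuesday, give both portions 20 mM TCEP on ice for 30–60 minutes. This recovers the terminal thiols for gold binding and leaves well-buried disulfides intact.
4. Gel-filter into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA. Look for aggregates in the profile and get an intact mass, since this chemistry can damage side chains.
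5. Work out the steps expected for B–G, B–F and F–G bonds. Subtract roughly 0.4 nm of contour length per trapped residue and convert to extension at your clamp force. At 100–170 pN, expect around 6 nm for B–G and 10 nm for B–F.
6. Pull all three samples, and take shortened unfolding steps over all unfolding steps as the oxidized fraction. Your third cysteine can attack the bond once a domain opens, giving a later step near 4 or 17 nm. Do not count those as domains.
7. Finish each trace with a long, high-force pulse. Oxidized repeats may give way first, and stopping before the reduced ones unfold would exaggerate conversion.

I would expect most repeats to oxidize, but the recipe has been tried on few constructs, so let your aliquots decide. When you report the rates, mention that the pairing formed in the tube may differ from the one in heart muscle.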